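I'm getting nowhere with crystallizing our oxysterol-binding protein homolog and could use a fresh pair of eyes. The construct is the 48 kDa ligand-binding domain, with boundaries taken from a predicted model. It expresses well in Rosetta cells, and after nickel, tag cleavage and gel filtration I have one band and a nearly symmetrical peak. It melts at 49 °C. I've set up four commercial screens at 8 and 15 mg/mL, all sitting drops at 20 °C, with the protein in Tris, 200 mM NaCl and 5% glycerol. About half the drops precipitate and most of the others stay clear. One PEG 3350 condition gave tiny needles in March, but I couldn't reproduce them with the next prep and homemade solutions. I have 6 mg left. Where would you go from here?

I'd check what is in the pocket before screening further. These domains often carry E. coli phospholipids, and mixed occupancy with a mobile lid could explain both the poor crystallization and the variation between preps. Floppy ends are my next suspect.

1. Run native MS or lipid analysis on about 100 µg, plus any March protein. If lipid is present, displace it with ligand or add a detergent wash to the next nickel step.
2. Try thermal shifts with 25-hydroxycholesterol, cholesterol or ergosterol, PS and PI4P, since not all homologs bind sterols. Incubate overnight with a threefold excess of the best stabilizer, keeping ethanol below 2%, then repeat gel filtration.
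3. Revisit the needles using the original commercial solution, because PEG age and pH adjustment matter. Screen 12 to 26% PEG 3350 and one pH unit either side. If the old needles survive, crush them for seeds.
4. Spend about 3 mg on that grid and two seeded screens of the complex at 8 to 10 mg/mL, at both 4 and 20 °C. Your precipitation rate suggests the concentration is about right.
5. Use another 100 µg for limited proteolysis and map any stable core by MS.

If that gives no hits, reclone around the core, trim predicted disordered loops, and try surface entropy mutants or a close ortholog.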